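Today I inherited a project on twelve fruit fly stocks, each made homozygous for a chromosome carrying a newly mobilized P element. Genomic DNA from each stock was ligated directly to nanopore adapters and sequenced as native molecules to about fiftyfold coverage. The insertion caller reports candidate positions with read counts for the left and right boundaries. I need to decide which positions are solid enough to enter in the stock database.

Junction counts become wildly unequal when PCR from a transposon end compounds differences in efficiency. With such data I would accept either end and rely on agreement between independently sampled pools. These reads come from native DNA, however, so there was no amplification to suppress a junction.

I will use the ordinary criteria: both boundaries, preferably spanned by single reads, a consistent target-site duplication, and support from nearly all reads at the locus, as expected for a homozygote. Weak or one-ended candidates stay out of the database until I have inspected their alignments.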